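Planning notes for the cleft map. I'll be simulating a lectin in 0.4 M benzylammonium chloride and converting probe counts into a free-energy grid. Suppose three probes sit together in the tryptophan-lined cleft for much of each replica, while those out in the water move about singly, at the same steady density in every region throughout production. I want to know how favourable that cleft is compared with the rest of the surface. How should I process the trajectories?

Three aromatic cations together make me think of probe aggregation. Charge doesn't rule that out: protonated isoindoline at about 1 M in GAFF2/TIP3P fails to mix evenly after starting as a layer around a protein. If I had clusters persisting in the water from a dispersed start, I would try a repulsive dummy atom at each ring centre.

But that decision rests on the equilibrated bulk, and in the case I'm considering the bulk consists of separate molecules at uniform density. There are no lasting stacks and no leftover starting layer. I have a valid reference concentration, and a gathering confined to the cleft is the sort of signal I am looking for. Adding repulsion could break up that trio and weaken the very feature I want to measure.

So the ordinary analysis applies.

1. I'll discard equilibration, image the molecules into the box and align the frames on the protein backbone.

2. I'll count probe ring centres on a 1 Å grid and average over frames to get the occupancy n of each voxel.

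3. I'll obtain the reference n₀ from equal-sized voxels in water well away from the lectin. Using the measured value allows for probes taken up by the surface.

4. I'll convert the sampled voxels with ΔG = −RT ln(n/n₀). Near room temperature, tenfold enrichment corresponds to about −1.4 kcal/mol.

5. I'll group adjacent favourable voxels into sites and compare the cleft with the other patches, using the same cutoff everywhere.

6. I'll repeat the calculation for each replica to estimate the spread, and check that probes enter and leave the cleft often enough for a stable average.

In the write-up I'll describe the cleft as a site that holds several probes at this concentration, and save representative frames showing all three. I'm keeping the benzylammonium parameters as they are and building the map.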